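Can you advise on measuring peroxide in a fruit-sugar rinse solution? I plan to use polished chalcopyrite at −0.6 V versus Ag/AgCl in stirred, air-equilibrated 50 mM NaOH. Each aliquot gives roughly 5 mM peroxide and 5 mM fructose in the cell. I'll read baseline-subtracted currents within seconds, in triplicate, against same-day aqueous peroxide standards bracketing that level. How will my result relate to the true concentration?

The added cathodic current should track peroxide reduction, so your standards should give the right concentration. Equimolar fructose could distort that if it also reacted, and copper-containing electrodes do oxidise sugars in alkali. However, that needs roughly +0.4 to +0.7 V, about a volt above your setting, and fructose is not appreciably reduced at −0.6 V. Its reaction with alkaline peroxide is too slow to matter within seconds. Dissolved oxygen contributes current, but is shared with the standards and removed by baseline subtraction.

The straightforward reading holds. After correcting for dilution, your result should match the true peroxide concentration within ordinary calibration and replicate error.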